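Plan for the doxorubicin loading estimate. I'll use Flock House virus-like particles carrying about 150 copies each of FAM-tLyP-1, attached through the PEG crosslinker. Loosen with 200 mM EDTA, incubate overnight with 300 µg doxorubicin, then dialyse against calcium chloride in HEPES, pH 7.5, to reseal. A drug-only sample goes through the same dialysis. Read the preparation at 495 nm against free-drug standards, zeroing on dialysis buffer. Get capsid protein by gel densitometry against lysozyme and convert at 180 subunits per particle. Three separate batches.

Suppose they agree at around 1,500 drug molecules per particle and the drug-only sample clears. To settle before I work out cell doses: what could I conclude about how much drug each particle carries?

Your preparation contains two things that absorb at 495 nm, because that is also fluorescein's peak. At pH 7.5, FAM has an extinction coefficient of roughly 70,000 to 80,000 per molar per centimetre, against roughly 10,000 to 12,000 for doxorubicin. Each FAM therefore reads as about seven drug molecules, and 150 copies contribute roughly 1,000 apparent doxorubicins per particle. That is about two thirds of your result.

Your controls wouldn't reveal this. The FAM is covalently attached, so it survives dialysis, and it is absent from both the buffer blank and the drug-only sample. Clearance of that sample shows that free drug can escape, while agreement between batches could largely reflect consistent peptide coupling.

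Densitometry against lysozyme adds uncertainty because proteins bind stain differently, perhaps by tens of percent. That matters for the final number, but is probably smaller than the FAM error.

You can't conclude that each particle carries 1,500 molecules. My rough estimate is 500, and because it is the difference between two large numbers, it could be off by several hundred. Cell doses based on 1,500 would deliver around a third of the intended drug, making the particles look less potent than they are. Before dosing, take the same FAM-tLyP-1 particles through mock loading and dialysis, and subtract their absorbance at matched protein concentration, which also corrects for scattering. Better still, disrupt the loaded particles, extract the doxorubicin and quantify it by HPLC with a spiked recovery control, then calculate doses from that value.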